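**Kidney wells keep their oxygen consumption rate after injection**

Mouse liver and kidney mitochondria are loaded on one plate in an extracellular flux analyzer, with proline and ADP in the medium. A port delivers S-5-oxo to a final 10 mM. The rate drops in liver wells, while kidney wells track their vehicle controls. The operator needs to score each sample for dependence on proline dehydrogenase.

Repeat the plate with tetrahydro-2-furoic acid (THFA) before scoring any kidney sample as negative. THFA inhibits proline-fueled oxygen consumption in mitochondria from both organs. A response confined to liver is expected with 10 mM S-5-oxo, and it need not indicate a faulty port or a different kidney enzyme.

1. Prepare medium with 5 mM proline and 2 mM ADP, free of glutamate, malate and succinate. Use it throughout, since differences in proline alter competitive inhibition.
2. For each tissue, assign wells to vehicle or to final THFA concentrations of 2, 5 and 10 mM.
3. Retain some S-5-oxo wells, with liver serving as their positive control.
4. Score a concentration-dependent THFA response as evidence for proline dehydrogenase, even where S-5-oxo is inactive.
5. Back up the score with an enzyme assay on alamethicin-permeabilized mitochondria, dosing both inhibitors equally.

This pattern has not been widely replicated, and the paired wells let you verify it on your instrument. Validate the inhibitors afresh for intact cells or another species.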